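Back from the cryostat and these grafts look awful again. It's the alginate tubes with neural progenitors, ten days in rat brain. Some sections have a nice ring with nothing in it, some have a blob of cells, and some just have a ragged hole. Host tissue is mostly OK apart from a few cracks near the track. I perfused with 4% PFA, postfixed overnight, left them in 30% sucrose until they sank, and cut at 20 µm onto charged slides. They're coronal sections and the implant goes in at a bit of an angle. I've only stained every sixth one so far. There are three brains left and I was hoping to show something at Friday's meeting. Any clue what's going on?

Most likely the grafts are falling out during sectioning and staining. Alginate is mostly water, freezes badly and barely sticks to tissue or glass, so you can lose the core or the whole tube. Coronal cuts through an angled implant add to the variety, and an empty ring needn't mean the cells died.

Hold off cutting the last three brains, and work in this order:

1. Check your spare sections before and after a wash. Material that disappears is a handling loss. Then run DAPI on consecutive sections through the track. Cells that come and go between neighbours suggest dropout, whereas a long run of intact, empty rings suggests uneven loading or real cell loss.
2. Dry the remaining slides for an hour at 37 °C and stain them flat with gentle washes. If the alginate is calcium-crosslinked, use Tris-buffered saline with 5 to 10 mM calcium chloride, since phosphate strips calcium and may already have weakened it. Avoid citrate and EDTA retrieval.
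3. Trim one brain, if it is still unfrozen, and leave it overnight in 1:1 OCT and 30% sucrose. Embed it so that you cut along the implant, and freeze in isopentane chilled to about minus 50 °C to limit ice damage and cracking.
4. Cut at 30 to 40 µm with a fresh blade and keep every section. Photograph the block face as you go, because a tube that is full in the block but empty on the slide settles the question.
5. If it still tears, use tape transfer. For unfrozen brains, you can instead embed in gelatin, postfix and cut 100 to 200 µm vibratome sections.

For Friday, stain the best existing sections with DAPI, a graft marker and GFAP, and show them in order along the track. That gives you graft location and host response, but leave survival counts until you know the cores are staying put.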